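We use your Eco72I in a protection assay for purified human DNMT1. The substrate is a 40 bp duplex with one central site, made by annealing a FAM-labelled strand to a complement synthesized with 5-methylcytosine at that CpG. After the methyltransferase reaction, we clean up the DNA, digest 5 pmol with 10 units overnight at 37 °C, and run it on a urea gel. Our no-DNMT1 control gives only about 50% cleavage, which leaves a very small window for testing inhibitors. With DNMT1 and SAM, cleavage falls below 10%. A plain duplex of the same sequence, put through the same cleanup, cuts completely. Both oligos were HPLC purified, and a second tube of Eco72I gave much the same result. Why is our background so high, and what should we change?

Your background most likely comes from the hemimethylated site itself. One methyl group, on either strand, only partly protects against Eco72I, while two block it almost completely. At your 2 units per pmol overnight, roughly half cut is what I would expect from a good substrate. The plain duplex and second tube argue against bad enzyme or cleanup carryover. Unannealed FAM strand could add to the background, since it looks just like uncut duplex on a urea gel.

I would work in this order:

1. Digest 0.25, 1 and 5 pmol with 10 units, sampling at 2 hours and overnight. More enzyme per site may widen your window, though unit calculations can't predict how much, and 0.25 pmol should be easily visible on a fluorescence scanner. Include unmethylated and synthetic fully methylated duplexes, since harder digestion may also erode protection.

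2. Meanwhile, run the undigested substrate on a 15% native gel beside the FAM oligo alone. If you see free strand, reanneal with a 1.5-fold excess of methylated complement in buffer containing 50 mM NaCl, cooling slowly from 95 °C.

3. If hemimethylated cleavage reaches 80 to 90% while the fully methylated control stays protected, adopt those conditions. Keep enzyme lot, DNA input and timing fixed.

4. If cleavage stays near 50%, change the readout. I would try GlaI, which prefers fully methylated sites, so DNMT1 activity produces cleavage. You would need to redesign the duplex around a suitable site and check its hemimethylated background. To keep your oligos, use an SAH detection assay such as MTase-Glo for plate screening, or tritiated SAM incorporation for sensitivity.

Keep the substrate hemimethylated, because DNMT1 is much less active on unmethylated DNA. Isoschizomers such as PmlI are also methylation sensitive, but may treat hemimethylated sites differently, so test before switching.

For inhibitor testing, shorten the DNMT1 reaction to stay in its linear range, since your nearly complete protection could hide moderate inhibition. The uncut band includes unreacted substrate, so estimate conversion as 1 minus the ratio of sample cleavage to no-DNMT1 cleavage. Run no-DNMT1 and vehicle controls on each gel, normalize to vehicle, and check hits without DNMT1, because DNA-binding compounds that survive cleanup can inhibit digestion.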